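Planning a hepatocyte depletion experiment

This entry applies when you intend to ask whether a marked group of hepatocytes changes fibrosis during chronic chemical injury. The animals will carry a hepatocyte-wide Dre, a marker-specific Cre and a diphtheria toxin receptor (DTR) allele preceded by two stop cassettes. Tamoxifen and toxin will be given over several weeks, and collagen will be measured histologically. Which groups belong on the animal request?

1. Request littermates with the broad driver and DTR only. With Alb-DreERT2 and Rosa26 DTR, four weeks of CCl4, tamoxifen and toxin produce very mild zone 1 and 2 fibrosis without any Cre, possibly through leakage of the remaining stop. Controls lacking Dre miss this, so it gets counted as an ablation effect.

2. Test your own lines and duration, which could give a different result. Run a few carriers through injury and tamoxifen, half with toxin and half with vehicle, beside toxin-treated Dre-negative mice.

3. Score Sirius red blind and by zone, so that pericentral scar does not obscure a faint excess elsewhere.

4. If that excess nears your expected effect and toxin worsens it, try less toxin. Confirm fibrosis levels and target clearance before proceeding.

5. If resources permit, include Cre plus DTR and both-driver, DTR-negative groups on identical schedules to cover the other components.

6. If you find background, or can support only one control, favour the genotype expected to cancel it. Assign Dre plus DTR littermates, given tamoxifen and toxin, as the main comparator.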